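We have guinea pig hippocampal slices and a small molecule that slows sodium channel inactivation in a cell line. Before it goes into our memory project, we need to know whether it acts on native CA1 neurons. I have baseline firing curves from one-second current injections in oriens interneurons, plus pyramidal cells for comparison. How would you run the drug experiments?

Drive the cells through their synapses, because step firing rates can stay flat while responses to near-threshold input grow. Leave out synaptic blockers and adjust Schaffer collateral shocks for each cell until ten, delivered at 1 Hz, give four to six spikes. Add the compound, keep that intensity, and compare the group's change in spike probability with time-matched vehicle. Anticipate increases in pyramidal cells as well as interneurons, despite intact inhibition, so neither is a negative control. This expectation comes from Hm1a in young mice, so check that it transfers by running 50 nM Hm1a in your slices.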